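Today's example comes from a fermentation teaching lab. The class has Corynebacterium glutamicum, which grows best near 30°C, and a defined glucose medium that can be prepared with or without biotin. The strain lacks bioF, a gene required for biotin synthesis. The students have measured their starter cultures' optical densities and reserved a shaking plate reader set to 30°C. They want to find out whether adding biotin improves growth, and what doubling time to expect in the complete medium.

The usual approach is to compare cultures with and without the vitamin at the optimal temperature. Its flaw appears when a bacterium makes the vitamin for itself. Its own supply may keep pace at the optimum yet fall short elsewhere, so a single comparison can miss a real benefit. Wild-type Staphylococcus aureus, for example, can gain from biotin at 30°C while gaining nothing detectable at 37°C. Laboratories have had mixed results with that effect, so check it in any such strain you study.

Now look at our organism. Without bioF, it has no supply of its own. It needs external biotin at its optimum too, so the students can go ahead at 30°C as planned.

First, prepare biotin-free medium. Traces can support growth, so treat any suspect ingredients with streptavidin. Divide the medium, and give one portion the biotin specified in the standard recipe.

Second, wash the starter cells and dilute them heavily, which limits the biotin they bring along. Inoculate both media equally, using several independent starters, and leave some wells uninoculated as blanks.

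Third, work out the running time as lag + doubling time × log2(target OD/starting OD). A thousandfold increase takes about ten doublings. Shake the plate and read it every 15 minutes.

Fourth, subtract the blanks and plot the natural logarithm of OD against time. Fit the straight, exponential portion of each growing culture's curve, and divide ln2 by the slope. That gives the doubling time, which you report with the temperature and medium.

Finally, examine the unsupplemented wells. They may grow briefly on stored biotin, but they should then stall. Record that as no sustained growth, without forcing a doubling time onto it. If they keep growing, look for stray biotin or a contaminating organism. If only the supplemented cultures continue, the class has its answer.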